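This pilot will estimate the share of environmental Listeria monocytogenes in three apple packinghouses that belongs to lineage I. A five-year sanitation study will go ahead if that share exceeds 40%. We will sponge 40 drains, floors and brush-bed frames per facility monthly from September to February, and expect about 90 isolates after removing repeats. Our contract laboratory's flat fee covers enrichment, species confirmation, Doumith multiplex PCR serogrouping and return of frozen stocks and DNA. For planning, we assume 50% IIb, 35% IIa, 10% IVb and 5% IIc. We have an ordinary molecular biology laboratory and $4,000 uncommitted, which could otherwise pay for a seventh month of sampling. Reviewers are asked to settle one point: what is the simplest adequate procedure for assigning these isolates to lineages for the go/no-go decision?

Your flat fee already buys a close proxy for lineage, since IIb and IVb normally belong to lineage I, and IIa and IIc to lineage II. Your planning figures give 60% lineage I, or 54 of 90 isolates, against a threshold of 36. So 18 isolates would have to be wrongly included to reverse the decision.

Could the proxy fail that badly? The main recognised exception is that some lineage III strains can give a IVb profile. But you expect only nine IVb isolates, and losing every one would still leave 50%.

Another nine errors among your 45 IIb isolates would use up the margin. Would those have to be nine separate accidents? They would not, because bacteria spread as clones, and one or two misleading clones recovered at different sites could supply them all. Your margin is therefore safe only if such clones can be excluded.

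Nothing in your plan says whether they occur, and it took experimental work, still limited in scope, to show that they do. Lineage III can be abundant in packinghouses, and some of its strains carry the IIb marker and give a perfectly normal IIb profile. How many you have could be anything from none to enough to matter, and sequence will show which.

I would spend the $4,000 on seven-gene MLST of the roughly 54 isolates reported as IIb or IVb, amplifying the returned DNA yourselves and sending out about 380 products. Accept the known lineage for established sequence types. Treat a novel type as unconfirmed until its concatenated sequences cluster clearly with references in a tree covering all four lineages, and follow the tree wherever it contradicts the serogroup. The IIa and IIc isolates can stay in the denominator without further work. With 90 isolates, you need at least 37 confirmed as lineage I to proceed.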